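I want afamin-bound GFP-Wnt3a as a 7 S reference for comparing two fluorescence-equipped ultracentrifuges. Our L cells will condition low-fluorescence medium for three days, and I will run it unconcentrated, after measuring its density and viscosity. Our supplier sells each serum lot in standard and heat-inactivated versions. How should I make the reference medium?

Most people would worry that medium distorts sedimentation coefficients, but your density and viscosity measurements let you correct for that.

Look instead at the choice between heated and native material. Temperature treatments can spare the bulk of a preparation while disabling the one protein you need, much as freezer storage saps the proton pump in yeast membranes while other enzymes keep working. Heated serum would give you plenty of fluorescence but a poor landmark.

Order the standard version, and confirm that it is unheated. Inactivation at 56 °C reduces the Wnt3a–afamin peak, probably through damage to afamin, leaving mainly larger assemblies. Add no detergent, and verify that afamin depletion shrinks your 7 S peak. Even good medium has about half its signal in the larger forms. They appear active and dissociable by Wnt-binding proteins, but their peaks move on dilution, so compare instruments at 7 S only.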